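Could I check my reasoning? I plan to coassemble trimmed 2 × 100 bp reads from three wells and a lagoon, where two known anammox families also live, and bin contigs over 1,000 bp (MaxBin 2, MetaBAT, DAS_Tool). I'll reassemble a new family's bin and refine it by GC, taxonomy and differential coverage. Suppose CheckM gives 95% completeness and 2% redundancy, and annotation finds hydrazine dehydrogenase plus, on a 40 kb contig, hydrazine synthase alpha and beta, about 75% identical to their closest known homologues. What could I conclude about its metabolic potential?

Let's start with what binning assumes. It works best on long contigs from organisms that differ in composition and abundance. We have related organisms that may share a niche, so could the synthase belong to a known anammox neighbour? CheckM wouldn't tell us, since a stray contig without marker genes leaves redundancy untouched.

For that to happen, though, 40 kb would have to match the wrong genome in both composition and coverage across four samples. That is a real danger near 1 kb, but much less so at this length, where we also have dozens of flanking genes. We would also expect a known neighbour's synthase to match its relatives at well above 75%. Misassignment is unlikely, and hydrazine dehydrogenase adds support.

Next, we haven't seen the gamma subunit. With short reads and 95% completeness, that is weak evidence of absence. Beta and gamma are also fused in some anammox bacteria, so we should check beta's length and the adjacent sequence.

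We can therefore conclude that the new family's genome very probably encodes anammox, with the potential to make hydrazine and oxidise it to N₂. Activity in the wells or lagoon would need expression or ¹⁵N tracer evidence.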